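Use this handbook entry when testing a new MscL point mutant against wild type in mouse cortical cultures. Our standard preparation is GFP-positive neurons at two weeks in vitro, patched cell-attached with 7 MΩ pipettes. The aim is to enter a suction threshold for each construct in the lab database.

1. Repeat ramps to about 150 mmHg, allowing recovery, until several give large, quiet currents that close sharply on release. Start with ten cycles, because early flickery responses can make different constructs look identical.
2. Classify sweeps as full or flickery, blind to construct and pressure, so expectations cannot bias scoring.
3. Compare each cell's mean onset pressure for full responses only, since pooling dilutes differences. List flickery thresholds and unconverted patches separately.
4. Confirm that excised patches give similar values, because this practice rests on limited evidence.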